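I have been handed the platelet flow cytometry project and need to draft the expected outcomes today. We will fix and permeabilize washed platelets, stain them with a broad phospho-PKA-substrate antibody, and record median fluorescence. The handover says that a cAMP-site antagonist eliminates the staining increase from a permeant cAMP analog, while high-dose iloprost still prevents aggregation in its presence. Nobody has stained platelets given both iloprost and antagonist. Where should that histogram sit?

My first thought is to put it on top of iloprost alone, but that borrows the reserve of the aggregation response. The cytometer sums staining over each entire platelet, pooling substrates much as a blot does. Preventing aggregation might take only a small, saturated share of PKA. I will therefore predict a histogram between basal and iloprost alone.

I need basal, iloprost and analog tubes, each with and without antagonist, with the stimuli matched for uninhibited staining. Using medians on a linear scale, I will subtract the corresponding basal value and calculate inhibition as 1 − (inhibited increase)/(control increase).

I also want matched iloprost curves for cAMP, staining and aggregation. For aggregation, I will report maximal suppression and ΔpIC50, control minus inhibited, with 10^ΔpIC50 as the fold shift. The single high dose could have hidden a shift of a few-fold.

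I am extrapolating from sparse smooth muscle evidence, so I won't promise a percentage. If staining drops while aggregation stays blocked, both assays may be working perfectly well.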